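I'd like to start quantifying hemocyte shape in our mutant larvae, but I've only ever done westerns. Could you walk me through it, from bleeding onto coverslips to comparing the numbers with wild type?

I'd stain spread hemocytes with phalloidin and measure them in Fiji, processing both genotypes together.

- Wash five wandering third instars and tear them open in 100 µl Schneider's medium on a coverslip, avoiding the gut.
- Let cells spread for 45 minutes in a humid box, keeping timing identical. Coat with concanavalin A if they spread poorly, though it can mask adhesion defects.
- Fix in 4% formaldehyde for 15 minutes, permeabilize in 0.1% Triton for five, and stain with fluorescent phalloidin and DAPI for 30. Wash gently with PBS between steps, then mount in antifade.
- Image random fields at 40x with identical settings.
- Blind the files, threshold, and use Analyze Particles for area, circularity and solidity on about 100 isolated cells per coverslip. Tally large, flat lamellocytes separately.
- Compare preparation means by t-test, using at least three independent preparations per genotype.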